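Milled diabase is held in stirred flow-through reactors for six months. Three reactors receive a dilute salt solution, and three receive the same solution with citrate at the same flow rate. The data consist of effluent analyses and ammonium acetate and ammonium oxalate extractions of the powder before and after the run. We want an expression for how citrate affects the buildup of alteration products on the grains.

Compare the citrate reactors with the salt-only reactors at the same elapsed time, and report the result as a difference in extractable pools. The reason follows from what enters an extract.

Let P be the yield from primary rock and S the yield from secondary material. Fresh powder gives Y(0) = P(0), whereas reacted powder gives Y(t) = P(t) + S(t). Hence:

Y(t) − Y(0) = S(t) − [P(0) − P(t)].

This equals S only if P stays constant. But P falls during leaching, probably because fines and surfaces damaged by milling dissolve away. Even in rinsed material, the bracket can exceed S and make the difference negative. Skipping the subtraction leaves P(t) included, so Y(t) is only an upper bound on S.

Now take the means of the two sets of reactors:

Y(citrate) − Y(control) = [S(citrate) − S(control)] + [P(citrate) − P(control)].

P(0) has disappeared, along with whatever loss both sets share. Citrate may itself strip extra primary material, so this is a relative effect on extractability. Attributing it to precipitates requires independent evidence from element ratios and grain surfaces.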